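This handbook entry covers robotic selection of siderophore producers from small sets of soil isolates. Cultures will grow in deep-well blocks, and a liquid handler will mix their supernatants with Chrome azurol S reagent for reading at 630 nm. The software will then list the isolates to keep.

1. Give every isolate separate wells of 20 mM glucose and 30 mM succinate, plus another substrate where space permits, because one carbon source can make strong producers look negative.
2. Omit iron and keep phosphate near 70 mM, since lowering phosphate can cut one rhodococcus's yield by up to two-thirds.
3. Program fivefold water dilutions of supernatants and blanks to limit phosphate interference, with standards in equally diluted medium.
4. Assay on days 3, 5 and 9, because peak times vary.
5. Select isolates by their maximum titer, since averaging penalizes those that favor one substrate.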